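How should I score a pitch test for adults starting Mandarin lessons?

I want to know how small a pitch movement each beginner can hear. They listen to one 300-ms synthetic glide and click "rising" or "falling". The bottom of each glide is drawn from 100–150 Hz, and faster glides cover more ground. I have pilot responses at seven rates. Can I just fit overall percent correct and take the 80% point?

That number would mix sensitivity with a habit of calling high sounds "rising". Randomizing frequency makes height useless, but people still use it. Your fastest glides reach highest, so steep falls can get called rises, which a constant bias term cannot repair. Plot each direction separately, looking for opposite slopes against base frequency or falls worsening with rate.

Switching to odd-one-out largely avoids this. On each trial, draw one base and make a rise and a fall that both span base to base × 2^(rate × 0.3), with rate in octaves/s. Play either as the reference, then both in random order, with 300-ms gaps and ±3 dB level variation. Ask which differed from the reference.

Fit a Weibull function of log rate for each target direction, allowing lapses. Report where z(P_rising) + z(P_falling) = 0.77, with P the fitted accuracy and z the inverse normal.

This does not show that learners can name directions. If you need that, keep your task with those plots and this lower criterion. Pilot the rates, since hearing matters greatly: children with cochlear implants need around 2.5 octaves/s.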